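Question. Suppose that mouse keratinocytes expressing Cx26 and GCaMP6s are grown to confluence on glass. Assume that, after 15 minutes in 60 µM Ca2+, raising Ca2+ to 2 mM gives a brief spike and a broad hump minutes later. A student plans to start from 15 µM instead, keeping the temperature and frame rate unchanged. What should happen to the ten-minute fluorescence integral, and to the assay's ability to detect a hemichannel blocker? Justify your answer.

Model answer. The integral sums two phases, and the pretreatment reaches the machinery behind both. When a measured response depends on a downstream stage, strengthening the trigger helps only if that stage remains able to respond. A harsher preparation can therefore give a stronger trigger and a weaker measurement.

Lower Ca2+ should favour channel opening, and the spike probably reflects entry through those channels. The hump, however, may be the cell's own amplification of that entry, which deprivation could disable. The integral may well fall, narrowing the gap between blocked and unblocked cultures, so that an effective blocker appears feeble.

For these mouse cells that is a suspicion. It rests on thin evidence from one keratinocyte line, in which preincubation at 20 µM instead of 60 µM removes the delayed wave, and with it much of the area and sensitivity. The mechanism is untested.

The student should select the starting Ca2+ for an intact wave, even if fewer channels open. This means comparing 15, 40, 60 and 100 µM on fresh cultures, with and without 100 µM flufenamic acid, and adopting the level that retains both phases and best separates the pair.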